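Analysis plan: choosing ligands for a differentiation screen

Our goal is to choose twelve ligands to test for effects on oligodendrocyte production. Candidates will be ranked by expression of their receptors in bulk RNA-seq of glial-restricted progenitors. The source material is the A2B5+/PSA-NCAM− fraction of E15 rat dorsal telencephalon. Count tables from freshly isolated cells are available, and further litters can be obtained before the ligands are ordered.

Bulk counts pool RNA from every cell present, and close to 80% of cells in this fraction are postmitotic neurons. Assuming similar RNA content per cell, progenitor-specific receptors will appear four to five times too low, while neuronal receptors could lead the ranking. More stringent sorting cannot separate cells with identical markers, so we will choose ligands using new libraries.

1. Sorted cells will be sampled for βIII-tubulin staining, then maintained on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF.
2. Every replicate will receive seven days and two passages, with nonadherent cells discarded. This removes neurons through their inferior attachment and survival.
3. Given the narrow evidence base, each harvest will require a sister culture with no βIII-tubulin+ cells among 300, bounding contamination below about 1% at 95% confidence.
4. Parallel differentiation cultures must produce oligodendrocytes and astrocytes, but no neurons.
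5. Receptors will be ranked by mean normalized expression across qualifying samples.

The shortlist will apply to culture-expanded progenitors. Differences from the existing tables will not be interpreted as regulation, because they combine neuron removal with culture effects.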